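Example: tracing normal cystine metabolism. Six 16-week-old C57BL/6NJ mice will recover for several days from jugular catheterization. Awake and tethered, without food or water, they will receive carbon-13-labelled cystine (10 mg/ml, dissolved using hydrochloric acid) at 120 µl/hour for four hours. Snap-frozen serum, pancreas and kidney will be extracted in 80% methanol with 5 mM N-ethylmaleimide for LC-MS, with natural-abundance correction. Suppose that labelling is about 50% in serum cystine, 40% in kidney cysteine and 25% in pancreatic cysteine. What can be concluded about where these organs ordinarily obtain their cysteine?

Let's follow what the mouse receives. We deliver 1.2 mg of cystine an hour, about 5 µmol, or 20 µmol altogether. Its plasma normally holds only tens of nanomoles, though that pool turns over quickly. The better gauge is enrichment: at steady state, 50% labelling means our pump supplies as much cystine as the body does. Unless endogenous release falls, we have doubled the inflow, and with unchanged clearance the concentration would roughly double too.

Now we sit inside a kidney or pancreatic cell. Within minutes, more cystine arrives, and we import and reduce it. Over hours, surplus cysteine encourages disposal to taurine and sulfate and may reduce reliance on synthesis or glutathione breakdown. The tracer can thus inflate the very contribution we are measuring. A few percent extra supply would be negligible, but a doubling is not. Freezing and N-ethylmaleimide faithfully preserve this supplemented state.

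The mouse also receives acid while unable to drink. That could affect kidney metabolism, depending on the unstated acid concentration, but the cystine load is the more certain disturbance.

Dividing by serum enrichment, we get about 80% of kidney cysteine and 50% of pancreatic cysteine derived from circulating cystine, directly or indirectly, during this infusion. Both organs can use it, but these fractions do not establish their ordinary sources and may well overstate its role. Nor does the unlabelled remainder prove synthesis, since protein and glutathione also release cysteine. We should repeat at roughly a fifth to a tenth of the dose, checking serum cystine concentration against vehicle-infused mice and confirming that labelling has plateaued.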